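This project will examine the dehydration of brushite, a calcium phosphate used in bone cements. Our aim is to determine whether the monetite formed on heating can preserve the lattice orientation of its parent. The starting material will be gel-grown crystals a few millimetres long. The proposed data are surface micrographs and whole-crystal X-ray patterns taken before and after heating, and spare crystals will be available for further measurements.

The millimetre size of the crystals governs this analysis. In one pure natural gypsum, pieces that large develop aligned surface needles but an unoriented bulk product, whereas material ground before heating diffracts locally as single crystals. Whether trapped water or averaging over rotated domains accounts for this is unresolved. The gypsum behaviour is not established for brushite, so we will check for it and will not reject inheritance on bulk rings alone.

The primary analysis will use low-dose electron diffraction of material ground before heating.

1. We will grind crystals to micrometre size and confirm that the powder is still brushite.
2. We will choose heating conditions by weighing and powder diffraction. The gypsum schedule of 1 hour at 130 °C cannot be assumed to transfer.
3. As a starting preparation, we will sieve the product below 35 µm, sonicate it for 20 seconds in absolute ethanol and place it on carbon-coated grids.
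4. We will expose spare grains repeatedly and set the dose below the onset of fading spots or new rings. Bassanite's limit, about 3,400 electrons/Å² at 200 kV, is no guarantee for monetite.
5. We will record areas about 400 nm wide in several grains, excluding damaged patterns and any that do not index as monetite.
6. Single-crystal patterns will count as support for inheritance in small grains only. We will claim a specific relationship only for a grain indexed before and after heating.

A secondary analysis will ask whether large crystals are usable. A millimetre piece and narrow flakes tens of micrometres thick, taken from one crystal, will be heated together, with identical rotation X-ray measurements beforehand and afterwards. Only monetite reflections will be scored, since residual brushite would imitate inheritance. This comparison can expose a dependence on size without explaining it.

If both sizes align with the parent, we will retain large crystals. If only flakes align, we will use flakes. Otherwise, we will base our assessment on the electron diffraction.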